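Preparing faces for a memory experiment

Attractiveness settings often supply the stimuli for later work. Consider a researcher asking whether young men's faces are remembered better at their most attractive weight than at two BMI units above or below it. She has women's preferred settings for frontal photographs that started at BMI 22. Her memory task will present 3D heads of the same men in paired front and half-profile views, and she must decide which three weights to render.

Find the optimum in the display that the memory task will use, then render that weight and two units either side. Settings from other, similar raters viewing two-view 3D are a better guide than photograph settings from the same raters. Such heads are preferred roughly one and a half units heavier, so centring on the photographic optimum could make the supposedly heavy version the most attractive of the three. Without matching data, add about 1.4 to the photographic mean. Support for that figure is limited, so confirm it with a short adjustment pilot.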